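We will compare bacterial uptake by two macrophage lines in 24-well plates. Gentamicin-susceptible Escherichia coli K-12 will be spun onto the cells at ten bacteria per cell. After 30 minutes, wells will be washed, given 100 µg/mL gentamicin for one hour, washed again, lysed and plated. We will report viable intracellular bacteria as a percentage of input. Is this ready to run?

The proposal infers location from what a whole sample yields, which invites counting attached material as internal. For that to happen here, bacteria must remain alive on the cell surface. They can with Bordetella bronchiseptica, where a 30-minute treatment may require about 1 mg/mL and a few survivors can overwhelm the tiny internal count.

Your organism, however, is a susceptible enteric bacterium, exposed for a full hour after washing. These are the conditions for which 100 µg/mL is well established. K-12 also lacks the rapid cytotoxicity that makes spinning Bordetella onto cells unwise.

I would run it as written. Retain the spin, the dose and the hour's exposure, and calculate recovery as 100 times the recovered count divided by the input count.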